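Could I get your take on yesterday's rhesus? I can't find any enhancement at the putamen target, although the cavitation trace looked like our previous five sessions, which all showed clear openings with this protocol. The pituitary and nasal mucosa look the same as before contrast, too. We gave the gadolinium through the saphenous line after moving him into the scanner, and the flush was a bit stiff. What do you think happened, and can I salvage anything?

The gadolinium most likely never reached his circulation. The pituitary and nasal mucosa lie outside the barrier and should enhance regardless of sonication, and the stiff flush suggests the catheter dislodged or kinked during the move. The usual cavitation trace means the bubbles got in, so he probably opened as before.

Check the leg today for swelling, pain, discoloration or skin breakdown, and tell your vet about the suspected extravasation. Small volumes usually resolve uneventfully.

If the vet and protocol allow another anesthetic, rescan today through a fresh catheter, with matched T1 scans before and after contrast. Enhancement at the target would confirm opening but probably understate its original size, while a negative scan would be inconclusive because the barrier may have closed. Otherwise, record the session as a probable opening with failed contrast delivery. The cavitation data and any T2 or susceptibility images remain usable, but any drug given through that line after the move is suspect too.

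Next time, confirm blood return and an easy flush once he is positioned, and keep a second line available. Look at the mucosa on the first postcontrast scan, so you can redose while he is still on the table.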